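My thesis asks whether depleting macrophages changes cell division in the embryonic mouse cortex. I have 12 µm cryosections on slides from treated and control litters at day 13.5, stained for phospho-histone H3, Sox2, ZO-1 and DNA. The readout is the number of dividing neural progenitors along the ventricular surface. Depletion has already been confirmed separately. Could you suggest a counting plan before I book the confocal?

Macrophages on the embryonic ventricular surface cling to it from the fluid side, without any tissue around them. That is why they come away from cryosections, and why counting them requires thick slices re-embedded in agarose before the antibodies go on. Your readout is dividing progenitors. Although they round up at the same surface, they are part of the wall, packed among neighbors and joined to them by adherens junctions. Your slides are therefore appropriate, and a standard count will do.

1. Choose several sections per embryo at matching levels of the dorsal cortex. Space them far enough apart that no cell can appear twice, and make sure the litters are at equivalent stages.
2. Ask a labmate to relabel the slides so that you work blind to treatment.
3. Image the same cortical region at the same stack depth each time. Skip damaged stretches and strongly oblique cuts, where the boundary is hard to define.
4. Draw a line along the ZO-1 signal and measure its length.
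5. Score cells that are positive for both phospho-histone H3 and Sox2, show condensed chromosomes, and lie on the tissue side of that line. Fix the permitted distance in advance, for example 20 µm, and list mitoses farther away separately. Sox2 can look diffuse during mitosis, so allow for that.
6. For each embryo, divide the total number of apical mitoses by the total traced length in micrometers and multiply by 100. This gives mitoses per 100 µm of surface.
7. Compare the groups with the litter as the experimental unit if you dosed the mothers.

When you write it up, remember that this measures how many cells were in mitosis at fixation, which depends on both how often they divide and how long mitosis lasts. You can book the microscope now.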